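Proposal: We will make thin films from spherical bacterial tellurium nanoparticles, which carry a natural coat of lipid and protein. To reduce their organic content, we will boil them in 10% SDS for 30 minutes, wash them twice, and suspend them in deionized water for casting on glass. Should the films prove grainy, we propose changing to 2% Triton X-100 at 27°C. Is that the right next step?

Review: Salt is the usual suspect when a colloid clumps, but you are casting from deionized water.

My concern is that the fallback equates a milder reagent with a more stable product. Particles can owe their separation to a small fraction of their coating, and a treatment that spares the bulk may still upset that fraction. If Triton does so here, the films will get no smoother, and you may decide that tellurium particles cannot tolerate even the gentlest cleaning.

On bacterial selenium spheres, Triton removes less of the lipid-rich cap than boiling SDS and can nevertheless aggregate them more. SDS has an inconsistent record too, leaving diameter unchanged or raising it progressively as cap comes off, with no known explanation. Even for selenium the evidence is mixed across laboratories, so for tellurium this is only a suspicion.

Please test it before switching. From each of three batches, prepare an untreated portion, a 20-minute Triton portion, and SDS portions boiled for 0, 10 and 30 minutes, all washed identically. Determine the lipid, protein and carbohydrate remaining per milligram of dry particles, checking for tellurium interference in the assays. Independently assess aggregation by light scattering and electron microscopy of several fields. Cast the next films from whichever preparation meets both your organic-content target and your size target.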